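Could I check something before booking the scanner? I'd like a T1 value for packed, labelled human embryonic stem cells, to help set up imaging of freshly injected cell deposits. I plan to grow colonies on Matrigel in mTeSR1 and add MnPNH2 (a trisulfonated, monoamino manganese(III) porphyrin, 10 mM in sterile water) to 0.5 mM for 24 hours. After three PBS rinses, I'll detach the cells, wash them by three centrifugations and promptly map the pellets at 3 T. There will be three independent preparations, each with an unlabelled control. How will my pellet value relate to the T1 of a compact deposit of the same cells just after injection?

T1 here depends mainly on how much manganese there is per volume of packed cells and how readily water reaches it. The pellet and a compact deposit contain the same cells, with the same load in the same compartments, at similar packing. Could free or Matrigel-bound porphyrin make the pellet look better labelled than it is? The compound is very water soluble, and three rinses, detachment and three spins should leave a negligible fraction of the original 0.5 mM outside the cells. Dilution by division takes days, and prompt imaging leaves little time for efflux in either case. A pellet at room temperature will differ somewhat from one at 37°C, but that should be modest beside the shortening from the label, and tolerable for choosing sequence settings.

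So your pellet T1 should be a good approximation to the T1 within a fresh, compact deposit at 3 T. Book the scanner and use the mean of your three preparations to choose repetition time and flip angle.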